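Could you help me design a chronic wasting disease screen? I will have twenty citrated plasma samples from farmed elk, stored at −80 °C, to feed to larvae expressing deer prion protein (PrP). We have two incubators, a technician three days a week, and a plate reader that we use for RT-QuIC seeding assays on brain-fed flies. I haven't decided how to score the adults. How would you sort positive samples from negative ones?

Your experience with these flies comes from a different starting material, and that bears on the choice. An assay sees just one sign of an agent's presence. Change the source of the agent, and that sign may vanish while others remain, so each has to prove itself again.

For you, the tempting sign is seeding in fly heads. It appears after infected brain, but hasn't been found after infected blood or its fractions. Too few prions, or a different manner of propagation, may be the explanation. Using the plate reader would therefore be likely to clear your infected elk along with the rest.

Score the living flies, because infected blood does hasten their climbing decline and death. Dilute each plasma 1:100 in buffered saline and add 250 microlitres to the food of third-instar larvae, both PrP and non-PrP with the same driver. Include buffer, plus citrated, equally stored plasma from uninfected and confirmed infected elk. Move adults to clean food at 25 °C. Have your technician count deaths on each visit and regularly test climbing in three vials of 15 mated females of equal age. Fit one slope per vial. Call a sample presumptively positive if it significantly steepens the decline relative to uninfected plasma in PrP flies alone, then confirm it independently in material from that elk.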